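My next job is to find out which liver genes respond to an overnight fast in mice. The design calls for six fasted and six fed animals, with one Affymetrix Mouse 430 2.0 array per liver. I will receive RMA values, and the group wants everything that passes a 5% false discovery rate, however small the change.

The missing fold-change cutoff catches my eye. RMA can leave a slight intensity-dependent skew, most likely an artifact, and correcting it can remove most of such a list. I'll first plot the fasted-minus-fed log2 difference against average expression, and likewise each array against a trimmed-mean reference. If the trends lie along zero, I'll test as usual. If they bow, I'll pick one shared set of about 5,000 rank-stable probe sets, fit each array's lowess trend on those, subtract it from all that array's values and test the result.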